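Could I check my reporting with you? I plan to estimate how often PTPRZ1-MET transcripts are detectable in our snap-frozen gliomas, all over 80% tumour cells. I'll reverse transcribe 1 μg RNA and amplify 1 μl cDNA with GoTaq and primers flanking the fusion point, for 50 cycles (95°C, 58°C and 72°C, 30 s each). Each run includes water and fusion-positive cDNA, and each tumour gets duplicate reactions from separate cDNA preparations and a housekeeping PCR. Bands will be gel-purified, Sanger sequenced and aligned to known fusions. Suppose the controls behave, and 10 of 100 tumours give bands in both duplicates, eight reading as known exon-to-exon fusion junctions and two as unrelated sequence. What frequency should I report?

I'll follow a fusion transcript from the tumour onwards. Snap-freezing stops its turnover, and with over 80% tumour cells it is little diluted by normal brain. It is extracted and copied into cDNA, and roughly a twentieth of that preparation enters the PCR, assuming a 20 μl reverse transcription. A reasonably expressed fusion should arrive in many copies with its junction intact, and the housekeeping PCR checks that the RNA survived the trip.

What about a tumour with only normal PTPRZ1 and MET transcripts? Those molecules face 50 rounds of melting and annealing, so I wonder whether they could be turned into a false fusion. Primers will occasionally settle on the wrong sequence, and an unfinished strand could switch templates. But such events follow chance sequence similarity, and the polymerase knows nothing about splice sites. To change my count, an artefact would have to recreate a known exon-to-exon junction in a tumour that gave bands from two separate cDNA preparations. That is very unlikely. Mispriming should instead give unrelated sequence, which fits the two bands that sequencing has already exposed.

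A stray molecule of positive control or earlier product is a fairer worry, because it would carry the right junction and 50 cycles could reveal it. However, it would have to reach both preparations from particular tumours while sparing the water controls. Contamination common enough to do that repeatedly should also leave many unpaired positives and some positive blanks. Nothing described suggests this. The long amplification does erase information about starting abundance, but the question is only whether the transcript is detectable.

I would report 8 of 100 tumours, or 8% (exact 95% confidence interval about 3.5% to 15%), as having sequence-confirmed PTPRZ1-MET transcripts detectable with these primers. The two unrelated products count as negatives and stay in the denominator.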